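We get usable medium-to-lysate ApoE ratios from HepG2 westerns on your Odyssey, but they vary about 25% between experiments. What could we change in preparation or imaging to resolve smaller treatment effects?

I'd start by running vehicle and treated samples together and analysing fold changes within each experiment, since 25% between westerns is fairly ordinary and much of it cancels with pairing. To locate the rest, run one sample set on two gels. Disagreement implicates blotting, while agreement points to culture or collection.

1. Standardise seeding, passage range and confluence, and disperse HepG2 clumps well. Wash twice, then collect in a fixed volume of serum-free medium for a fixed time, such as 24 hours.
2. Spin out debris, use low-binding tubes and load medium unconcentrated if possible, because precipitation and spin filters add variable losses.
3. Put each medium and its lysate on the same gel, with treatments interleaved and a pooled reference on every blot.
4. Run a twofold dilution series of both sample types and load in the middle of the linear range.
5. Normalise lysate to a total protein stain at 700 nm, and medium to the well's total cell protein. Detect ApoE at 800 nm, where background is lower.
6. Use low-fluorescence PVDF or nitrocellulose, and keep scan settings and local background subtraction consistent.

Check once for antibody bias too. WUE-4 under-reads sialylated ApoE, which can be enriched in medium and change with treatment, though other antibodies may be unaffected. Compare neuraminidase and mock digests (one hour at 37°C, before adding SDS) of medium and lysate from both groups. If the signal gains differ, digest routinely.

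Use triplicate wells in four to six independent experiments and analyse log ratios with experiment as a block. Report medium and lysate separately too, as the ratio carries the noise of both. For effects below about 15 to 20%, I'd move to ELISA.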